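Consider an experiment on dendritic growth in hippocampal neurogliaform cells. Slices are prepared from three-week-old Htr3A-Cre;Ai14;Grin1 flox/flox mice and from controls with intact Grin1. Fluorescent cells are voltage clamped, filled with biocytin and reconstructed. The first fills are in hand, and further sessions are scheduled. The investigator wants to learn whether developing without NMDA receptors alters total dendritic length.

Measure NMDA receptor function in every cell you fill. With this BAC driver, only about a quarter of fluorescent cells lack synaptic NMDA current, and about half remain within the control range. Pooling them can halve a real difference. Nkx2.1-Cre gives nearly complete loss with the same allele, so each driver needs its own calibration.

With GABA receptors blocked, record the peak AMPA current at −70 mV. Block AMPA receptors, repeat the stimulus at +50 mV, and divide the NMDA peak by the AMPA peak. Verify a subset with AP5. Inspect absolute NMDA currents too, since enlarged AMPA currents also lower the ratio.

Place the cutoff at the lowest ratio among controls of the same age and lineage, about 1 in juveniles. Plot dendritic length against the ratio and analyze each side separately. If escapers and unlabeled neurogliaform neighbors resemble wild type while low-ratio cells differ, the effect is probably cell autonomous.

Allow four recordings per null cell needed. This yield rests on limited evidence, so revise it after a pilot.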